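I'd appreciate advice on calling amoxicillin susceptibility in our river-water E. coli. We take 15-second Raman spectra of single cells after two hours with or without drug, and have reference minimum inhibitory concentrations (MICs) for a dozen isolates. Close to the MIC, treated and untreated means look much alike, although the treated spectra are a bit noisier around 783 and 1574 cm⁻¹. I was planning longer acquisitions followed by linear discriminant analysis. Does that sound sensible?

The extra scatter at 783 and 1574 cm⁻¹ is the clue, because both are nucleic-acid bands. A wider spread there with a steady mean suggests that some cells are gaining intensity while others lose it. Longer acquisitions would not stop them cancelling, and a linear discriminant cannot assign both extremes to one class and the centre to another.

Check this with your existing corrected, normalised spectra. From each cell, take away the untreated mean for its isolate and day. Run principal component analysis and look for treated scores spreading to both sides of the controls, with protein bands at 1125 and 1443 cm⁻¹ opposing the nucleic-acid bands.

Then replace the discriminant with a radial-kernel support vector machine trained on those individual difference spectra. Use susceptible isolates only, contrasting inhibitory doses with no drug. For an unknown, classify about eleven cells against eleven controls and follow the majority. Mostly affected at the susceptible breakpoint means susceptible, and mostly unaffected at the resistant breakpoint means resistant.

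Few strains have been examined this way, so compare it with your original plan on withheld isolates and days.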